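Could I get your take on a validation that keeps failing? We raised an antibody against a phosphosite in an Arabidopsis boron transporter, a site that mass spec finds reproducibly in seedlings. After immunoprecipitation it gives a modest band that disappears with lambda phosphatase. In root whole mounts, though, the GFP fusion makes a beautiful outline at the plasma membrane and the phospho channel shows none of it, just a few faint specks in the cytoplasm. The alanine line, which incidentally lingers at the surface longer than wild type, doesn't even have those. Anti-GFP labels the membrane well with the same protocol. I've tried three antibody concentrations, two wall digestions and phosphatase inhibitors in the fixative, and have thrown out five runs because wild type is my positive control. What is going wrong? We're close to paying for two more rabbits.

Your antibody may well be working, and those specks may be the real signal. GFP shows all of the transporter, while the antibody shows only the modified fraction. If phosphorylation triggers internalization, the phosphorylated transporter would be a small, short-lived pool in endosomes, with almost none at the membrane. That fits the modest band, the absence of specks in the alanine line and that line's longer stay at the surface. Untreated wild type would then be a poor positive control, so hold off on the rabbits.

1. Recover the five runs if you still have the images. Count specks per cell blind, in wild type and alanine at matched settings, and check for overlap with GFP. Overexpose the membrane to see the faint GFP puncta.
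2. Increase the pool. If your transporter is downregulated by boron, as BOR1 is, shift seedlings from low boron to 100 micromolar or more and fix at 0, 15, 30 and 60 minutes. Run the immunoprecipitation and blot in parallel.
3. Trap it, which is the quickest decisive test. Give 50 micromolar brefeldin A for an hour, with and without boron, and the phospho signal should collect with GFP in BFA bodies in wild type but not in identically treated alanine roots. Concanamycin A at 1 micromolar for two hours is a good alternative for cargo heading to the vacuole. Use anti-GFP to detect the fusion in both. The drugs could themselves raise phosphorylation, so this tests the antibody without proving what drives internalization.
4. Confirm specificity on your brightest condition. The signal should vanish with lambda phosphatase and with phosphopeptide competition, but survive the unmodified peptide. A knockout root is a useful extra negative.

If you have an aspartate line, blot it too. Some phospho antibodies bind the mimic, and since phosphatases cannot erase that epitope, it can stain at the membrane and give you a positive control for detection.

If the specks don't overlap with the transporter, the next possibility is that the antibody is too weak in tissue or its epitope is masked after fixation. A band that rises with treatment while the staining stays flat would suggest this. Try gentle citrate retrieval, tyramide amplification or proximity ligation with a mouse anti-GFP. Failing that, blot immunoprecipitates from membrane fractions to locate the phosphorylated pool. I'd only immunize again if those fail and you still need images.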